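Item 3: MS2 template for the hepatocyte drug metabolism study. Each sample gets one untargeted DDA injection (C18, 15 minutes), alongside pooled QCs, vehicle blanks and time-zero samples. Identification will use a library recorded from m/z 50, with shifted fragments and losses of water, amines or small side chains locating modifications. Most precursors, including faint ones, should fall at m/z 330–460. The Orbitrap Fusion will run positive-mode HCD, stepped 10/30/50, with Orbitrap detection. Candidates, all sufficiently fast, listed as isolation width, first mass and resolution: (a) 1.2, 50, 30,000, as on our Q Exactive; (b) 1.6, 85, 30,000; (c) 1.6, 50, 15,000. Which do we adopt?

A faint metabolite at m/z 420 elutes for a few seconds and may be selected only once. It first crosses the quadrupole, where a 1.6 window should pass somewhat more of it than 1.2. The wider window risks more coisolated background, though the blanks and time-zero samples help identify matrix ions.

It then enters the Fusion's ion-routing multipole and collides with gas. At the lowest energy it mostly survives, while the higher steps yield water and amine losses around 350 to 400, plus smaller pieces. All of these must stay confined while they cool, then transfer through the C-trap before anything is measured. Here the first mass matters, because it influences the RF settings used to hold and move the ions. Keeping m/z 50 stable calls for a low amplitude, which confines heavy ions more weakly. A fragment at 402 is eight times that first mass, but less than five times 85. Starting at 50 therefore risks weakening the very fragments that locate the modification, and a faint precursor has little signal to spare. Labs report mixed results on that loss and I cannot put a size on it, but success on a Q Exactive does not exclude it, since the ion path and tuning differ. Pooled QCs would not flag it either, because they would suffer the same loss reproducibly.

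What disappears if I start at 85? Small amine fragments such as 58 and 72 go, and they can be useful. However, they are shared by many compounds, and the corresponding neutral losses often carry similar information at high mass. The library's starting point does not oblige the acquisition to match it, provided unrecorded peaks are not scored as missing.

Finally the surviving ions reach the Orbitrap. Since every candidate is fast enough, 15,000 buys no needed speed, while 30,000 better separates fragments from near-isobaric background. Option (c) gives that up and still carries the low first mass.

I would adopt (b), with 1.6 isolation, first mass 85 and 30,000 resolution, and restrict library scoring to m/z 85 and above.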